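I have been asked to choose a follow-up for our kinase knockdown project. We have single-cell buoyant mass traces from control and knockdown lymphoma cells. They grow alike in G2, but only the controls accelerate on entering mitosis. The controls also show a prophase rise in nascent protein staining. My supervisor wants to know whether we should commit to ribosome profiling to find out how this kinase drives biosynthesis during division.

The whole proposal assumes that the missing acceleration was biosynthesis. Cells swell in early mitosis, and solutes coming in with the water can add buoyant mass. A knockdown that merely prevented swelling could give these same traces. The staining does not settle it, since translation can rise without causing the extra slope.

Before recommending anything, I will weigh both lines with vehicle or 10 µM EIPA, present from one to four hours before mitosis. I need volume data showing suppressed swelling, preserved G2 growth, and ten-minute O-propargyl-puromycin pulses showing that EIPA leaves translation alone. For each cell, I will divide the mass-normalised slope over the first 15 minutes of mitosis by that over the last 30 minutes of G2.

If EIPA erases the controls' advantage with translation intact, the mass phenotype is swelling-associated, and profiling would need its own justification from translation data. If the gap persists, profiling looks more promising. If EIPA lowers translation, I cannot tell. The drug has other effects and this control is little tested, so my recommendation will be provisional.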